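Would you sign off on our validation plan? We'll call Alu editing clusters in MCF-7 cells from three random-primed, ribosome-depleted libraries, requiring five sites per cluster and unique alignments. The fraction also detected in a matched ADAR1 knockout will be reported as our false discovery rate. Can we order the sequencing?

Your estimate depends on one deletion eliminating all true signal, but an effect with two producers outlasts the loss of one. Some adjuvants stall cultured T cells through both nitric oxide and a prostaglandin, and good recovery requires inhibiting both.

Here ADAR2 can continue editing after ADAR1 is gone, making your false discovery rate too high. Even non-neural cells can keep nearly half their clustered Alu editing, mainly in introns, which your libraries include. Results elsewhere are mixed, so check your own line.

Since the single knockout isn't an editing-free control, add an ADAR1/ADAR2 double knockout before ordering. Accept clusters losing at least 85% of their editing there, count unchanged ones as false, and report intermediates as ambiguous. Use the single knockout just to quantify ADAR1 dependence.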